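Fragment screening is supposed to find small molecules bound to a protein, by spotting where one crystal departs from the average of many. I read today that an enzyme lacking its cofactor can have loops that settle differently in each crystal, flooding even a high-resolution screen with false hits.

My other reading concerned viral RNA sequenced from mosquito bloodmeals. Some batches carry extra G-to-U changes, probably from oxidation, which pass quality filters and inflate diversity. The giveaway is that one kind of substitution is overrepresented.

In both, excellent data mislead because anything unusual is taken as a find.

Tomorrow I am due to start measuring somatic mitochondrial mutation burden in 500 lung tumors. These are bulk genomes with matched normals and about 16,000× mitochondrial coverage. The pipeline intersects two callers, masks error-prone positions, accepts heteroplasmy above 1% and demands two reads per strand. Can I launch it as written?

I too would be collecting exceptions from a huge, mostly unremarkable background, with no measure of how many it generates unaided. Even a low rate could swamp the real ones. My depth is like the crystals' resolution, reassuring but no defense against systematic error, and my callers could both pass the same false bases. I might overstate burden severalfold.

The bloodmeal case suggests sorting by substitution, though it can't tell me which to suspect. In tumor mitochondria, the artifact known to survive such filters at 1–5% is excess T>G. I will reset the cutoff to 5%, where I expect mostly heavy-strand C>T and light-strand T>C. Then I will plot 1–2%, 2–3% and 3–5% separately, and lower the threshold only if each added bin keeps that pattern.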